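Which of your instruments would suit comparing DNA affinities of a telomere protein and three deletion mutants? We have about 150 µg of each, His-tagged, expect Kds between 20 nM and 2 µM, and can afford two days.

Use a plate reader with fluorescence anisotropy, which covers your Kd range and fits all four proteins into two days.

Bring fluorescein-labelled telomeric DNA and a scrambled control. Titrate 2 to 5 nM probe with 16 twofold protein dilutions from 20 µM, using 20 µL wells in a black, low-binding 384-well plate. Triplicates take about 120 µg of a 50 kDa protein, so run one pilot series on day one, then lower the top concentration where possible for replicates and controls. Keep salt identical and include 0.01% Tween-20 to limit sticking.

MST is the best fallback if a small mutant barely changes the anisotropy. Choose BLI with biotinylated DNA if you also want off-rates. ITC would need too much protein.

Later, confirm your key comparison untagged and on longer DNA, since a tag can sometimes hinder a mutant while sparing full-length protein, and short probes can miss contacts.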